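A signal with several sources exaggerates whichever one gets all the credit. Two examples from today's reading make the point.

The antibody S9.6, used to measure DNA:RNA hybrids, also binds double-stranded RNA. Bacterial DNA preparations can retain that RNA after routine cleanup, so their spots overstate hybrids.

Coral eggs in sperm-permeable containers are scored for fertilisation by other colonies. Yet a low score can be entirely self-fertilisation, even when sealed controls show none, possibly because selfing starts late or varies between colonies.

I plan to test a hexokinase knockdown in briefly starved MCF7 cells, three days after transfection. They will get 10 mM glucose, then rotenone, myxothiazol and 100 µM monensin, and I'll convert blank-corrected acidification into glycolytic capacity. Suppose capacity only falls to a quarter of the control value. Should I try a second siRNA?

I would be crediting one pathway with everything a general detector sees, and other contributions matter more as that pathway shrinks. Acid is my spot or embryo count, so I could blame a good knockdown for signal it cannot remove.

Even without sugar, these cells show about 15–18% of the glucose capacity after these drugs, for uncertain reasons. That could be most of my remainder. Before ordering anything, I'll give both control and knockdown cells glutamine alone or pyruvate alone, matching starvation, injections and timing. I'll report those floors and calculate the knockdown's effect with and without them, since I can't assume they persist unchanged in glucose.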